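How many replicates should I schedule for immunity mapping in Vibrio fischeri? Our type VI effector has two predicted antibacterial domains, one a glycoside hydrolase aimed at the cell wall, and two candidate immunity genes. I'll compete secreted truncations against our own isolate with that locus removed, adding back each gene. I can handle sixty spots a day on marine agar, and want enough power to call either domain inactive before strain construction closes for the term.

Best answer: Your power calculation assumes that the test strain would respond if the domain worked. Deleting known resistance genes doesn't establish this, and repeating a test on an insensitive strain only tightens the error bars around a misleading zero.

Your test strain is the producer. Some Aeromonas and Vibrio cell-wall effectors fail to kill kin even without immunity. This is thinly documented and may not apply to your isolate, but if it does, you would confidently reject both the hydrolase and its immunity gene.

Spend the construction time on a second panel. Check whether laboratory E. coli is harmed by each domain expressed internally, giving the hydrolase a periplasmic signal peptide. Meanwhile, remove the attacker's native antibacterial effectors so that they can't obscure yours, or inactivate them catalytically if deletion impairs secretion. It should secrete Hcp yet kill no better than a secretion mutant until your effector is returned.

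Then schedule eight prey strains: each species with empty vector, either candidate or both. Pilot at four attackers per prey for four hours, and adjust until the full effector clearly separates from empty vector. Choose your replicate number from the scatter in those log counts, analysing each species separately.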